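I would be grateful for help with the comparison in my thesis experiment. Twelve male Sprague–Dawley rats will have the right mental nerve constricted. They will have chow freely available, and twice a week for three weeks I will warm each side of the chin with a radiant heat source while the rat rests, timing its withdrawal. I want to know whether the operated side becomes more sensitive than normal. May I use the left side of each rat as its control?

Yes, pair the two sides within each rat and use the left as the control. For heat testing in fed, resting rats, the uninjured side remains a usable reference after mental nerve constriction.

The opposite side misleads in a different assay, in which fasted rats eat from the tester's fingers while von Frey filaments are pressed against the chin. There, the uninjured side's mechanical threshold rises after constriction while the injured side's stays stable, so the gap resembles hypersensitivity. You are timing withdrawal from heat in resting animals with free access to chow, and that problem does not apply.

At each session, measure both sides with the same heat setting and your usual cutoff. Average the trials for each side and subtract the left latency from the right, giving one difference per rat per session. Analyse those differences over time with the rat as the experimental unit. Go ahead with your twelve animals, and read a reliably shorter latency on the right as heat hypersensitivity of the operated side.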